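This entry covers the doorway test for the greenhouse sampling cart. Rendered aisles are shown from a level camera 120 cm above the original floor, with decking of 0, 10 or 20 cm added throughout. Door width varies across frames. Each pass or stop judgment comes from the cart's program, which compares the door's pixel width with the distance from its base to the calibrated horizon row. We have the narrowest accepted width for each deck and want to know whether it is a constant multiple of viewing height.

1. Identify what sets eye level, because this decides the denominator. People viewing such frames may place their eye level away from the vanishing point and shift it upward with the floor, so theirs must be measured in every scene. Here a program uses the calibrated horizon row, which decking cannot move. Ordinary geometry applies.

2. Subtract deck height from camera height. This gives 120, 110 and 100 cm, the heights that correspond to the pixel distance the program uses.

3. Divide each narrowest accepted width by the matching height, with both in centimetres. Door distance cancels out of the program's comparison, so this quotient should equal its acceptance threshold.

4. Compare the three quotients, allowing for the spacing of the tested widths and for pixel rounding. Agreement means that the cart's decisions scale with camera height above the deck.

5. If they disagree, inspect the detected door edges and the render settings, since a misplaced door base changes the pixel ratio. Otherwise, record the geometric ratios as the final result.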